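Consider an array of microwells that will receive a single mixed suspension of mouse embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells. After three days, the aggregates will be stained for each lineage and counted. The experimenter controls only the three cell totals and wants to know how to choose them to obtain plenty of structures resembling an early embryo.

Begin with what gets counted. A correct structure has one ES and one TS compartment, touching, within a XEN monolayer. Therefore:

Correct fraction = fraction with two single, touching compartments × fraction of those fully coated.

Adding XEN looks helpful if you consider only the second factor. However, excess XEN can surround ES and exclude TS, lowering the first. An ES-only ball still has a closed coat, so counting coats hides this loss.

It follows that XEN should be sufficient for coverage without a large surplus. The working values, which come from experience and may not be optimal, are four to five XEN, five to six ES and about fourteen TS cells per microwell. Multiply each by the number of microwells to get the totals.

The equation cannot tell us where exclusion becomes frequent, and findings vary between laboratories. Estimate both factors for your own lines at five and ten XEN cells, with ES and TS fixed, using about 100 structures per dose in three repeats. Retain five unless ten consistently raises the product without increasing exclusion.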